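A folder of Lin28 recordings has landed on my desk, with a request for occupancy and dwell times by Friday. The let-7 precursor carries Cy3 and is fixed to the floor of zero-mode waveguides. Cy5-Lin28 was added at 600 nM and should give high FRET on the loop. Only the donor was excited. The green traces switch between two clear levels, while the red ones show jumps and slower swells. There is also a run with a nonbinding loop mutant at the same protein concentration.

A quick cutoff on FRET efficiency would overstate occupancy and splice separate visits into long ones. Those red swells probably come from Lin28 stuck to the waveguide, which contributes light even when only the donor is excited. With stray signal S and unbound donor intensity D0, an empty RNA reads S/(S + D0). Aluminum quenches Cy5, so real binding may reach only 0.5 to 0.6, and a stray signal around 0.4 × D0 is enough to cross the midpoint. Hysteresis would inherit the same error.

Stuck protein doesn't dim the donor, so I'll make dimming a requirement.

1. I'll correct background and bleed-through, then look for red drift over a flat green trace to confirm sticking.
2. I'll remove blinks and bleaching, where green falls past its bound level to background. With stray red light present, these mimic binding. Total intensity is a poor guide because sticking inflates it.
3. I'll estimate D0 for each molecule from the median of its upper donor plateau. The brightest frame would bias it upward.
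4. I'll calculate **M = A × (D − D0)²** from each frame's acceptor and donor intensities. This is the step that matters most, since M becomes large only when acceptor signal accompanies a donor change.
5. I'll set one threshold per trace, between baseline and the clearly anticorrelated events, and call everything above it bound. A half-occupied frame works out to one eighth to one quarter of the bound M, so I'll start there if that clears the noise. M goes as brightness cubed, which rules out pooling raw values.

This score is supported only by example traces from one system, so before extracting dwell times I'll overlay the calls on my waviest recordings. Events need opposing steps at both ends, red-only swells must stay unbound, and the mutant should be essentially empty. My report will note that low-FRET binding could be missed and that M says nothing about distance.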